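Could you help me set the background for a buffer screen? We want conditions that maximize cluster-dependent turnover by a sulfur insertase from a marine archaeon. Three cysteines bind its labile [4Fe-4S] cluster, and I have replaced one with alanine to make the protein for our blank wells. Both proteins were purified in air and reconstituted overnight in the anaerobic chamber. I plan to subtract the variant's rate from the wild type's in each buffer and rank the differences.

A site missing one of three cysteines can regain nearly full absorbance on reconstitution and deliver about two-thirds of normal activity. Your subtraction could therefore remove most of the real signal and scramble the ranking. Not every enzyme behaves this way, so check fresh preparations with matched air exposure. Express the variant's A410/A280 as a fraction of wild type before reconstitution and again after reconstitution and desalting. A rise suggests refilling. Make the doubles and triple, look for stepwise loss, and use the identically reconstituted triple as your blank once it proves folded and essentially inactive.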